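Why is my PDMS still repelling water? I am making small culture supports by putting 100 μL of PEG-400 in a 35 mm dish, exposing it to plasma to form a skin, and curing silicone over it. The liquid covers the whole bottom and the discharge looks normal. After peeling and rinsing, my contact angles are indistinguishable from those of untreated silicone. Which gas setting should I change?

Fix the PEG depth first. Yours is about 100 μm, and you need 20–30 μm. Past roughly 50 μm, the skin fails, probably because its wrinkles cannot rest on the bottom, although that mechanism is unconfirmed.

Plasma-activate and weigh an empty dish, add about 1 g of PEG, and drain it under vacuum, opening downward at 35°. Reweigh after an hour, and adjust the time until 2.2–3.4 mg/cm² remains, roughly 21–33 mg for your dish. Then run your plasma, cast on a fully matte skin and recheck the angles.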